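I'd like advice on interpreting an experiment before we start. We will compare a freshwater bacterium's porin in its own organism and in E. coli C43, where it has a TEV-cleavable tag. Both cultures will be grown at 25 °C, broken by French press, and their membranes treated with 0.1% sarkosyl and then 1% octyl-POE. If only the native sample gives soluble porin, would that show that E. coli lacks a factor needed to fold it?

You would be comparing two materials only after both have been processed. Identical handling feels like a control, but different materials can respond differently to it, so a difference at the end needn't be the one you suppose existed in the cells.

The processing that matters here is sarkosyl. A porin can extract well after it in the native host, yet be left insoluble when made in E. coli, despite being recoverable in folded form by another route. This rests on a single porin and is unexplained. Still, your result couldn't exclude it, and you might go hunting for a chaperone that was never missing.

Before inferring misfolding, extract E. coli total membranes without the pretreatment. Test octyl-POE, 1% SB3-14 and 5% Elugent, each on treated and untreated portions, and blot equal shares of every fraction, including the sarkosyl supernatant. Recovery only from untreated membranes would implicate the wash. Then purify that material and examine its oligomeric state and its gel mobility with and without boiling. Check tag removal in each successful detergent too, since SB3-14 can stop TEV from working.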